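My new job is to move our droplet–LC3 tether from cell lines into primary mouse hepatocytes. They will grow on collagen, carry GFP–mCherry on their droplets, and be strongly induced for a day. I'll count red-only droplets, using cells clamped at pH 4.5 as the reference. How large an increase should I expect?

I'd be loading a compartment while trusting it to generate my signal. Whenever a manipulation reaches the reporter by a second route, the reading can part company with the process. In cholera bacteria lacking efflux pumps, envelope stress turns on an iron-regulated gene and mimics iron starvation.

My second route would be acidity, which quenches GFP. In cell lines, forced lipid delivery probably weakens acidification. If hepatocytes behave similarly, some delivered droplets will stay green and the tether will seem to transfer poorly.

So I suspect a smaller increase than the true one, though I can't give a size, and the clamp won't warn me. I'll count LAMP1-enclosed droplets in induced and control cells and ask what fraction are red-only. A lower fraction after induction would confirm the bias. I'll also check for exocytosis through surface LAMP1 and six-hour triglyceride release, comparing against controls because hepatocytes normally secrete lipid.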